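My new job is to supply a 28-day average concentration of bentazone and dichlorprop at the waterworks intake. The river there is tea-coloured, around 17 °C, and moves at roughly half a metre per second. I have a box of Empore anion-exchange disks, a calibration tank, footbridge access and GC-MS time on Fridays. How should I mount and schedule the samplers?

The reporting period was chosen with no reference to what the equipment can endure. Any accumulating sampler has two limits: how long it holds together, and how long it collects in proportion to time. Overrun the first and I may have nothing to extract. Overrun the second and I get a plausible number that is too small.

Mounting the disks bare would give the quickest uptake, but in this sort of current they can start losing integrity after about a week. The cause is unknown, and no extract cleanup will help with a disk that I can scarcely handle. Bare mounting is for screens of one to four days. Covered disks can last sixteen days, yet some herbicides are halfway to equilibrium on them in six, so even two fortnightly sets could make the intake look cleaner than it is.

I'll put a 0.2 µm polyethersulfone membrane over each disk and calibrate that assembly in river water, obtaining a half-time and sampling rate, Rs, for both compounds. Provisionally I'll book five consecutive deployments of five or six days, lengthening them only if the calibration allows. For each I'll calculate M/(Rs × t), and then average the results, weighted by duration.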